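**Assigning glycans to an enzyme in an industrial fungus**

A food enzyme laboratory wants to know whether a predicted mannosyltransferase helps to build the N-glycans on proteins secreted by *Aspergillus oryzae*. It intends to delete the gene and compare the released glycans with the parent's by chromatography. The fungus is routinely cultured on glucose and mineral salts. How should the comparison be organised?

Begin by growing parent and mutant in the routine medium and a rich one side by side. A deletion can only remove glycans that the parent makes under the chosen conditions. In *A. fumigatus* AfS35, for example, secreted proteins carry Och1-dependent N-glycans in Sabouraud broth, but in minimal medium neither parent nor mutant shows them. For another gene in *A. oryzae*, this is a risk to check, and rich broth may offer no advantage.

Analyse the same mass of secreted protein from each culture, and take uninoculated media through the procedure to identify background. Include the mutant complemented from a strong constitutive promoter. An enzyme-dependent peak is found in the parent, missing from mutant and blank, and recovered on complementation.

If parent and mutant match in both media, the question stays open. Extra peaks in the constitutive strain establish only what the enzyme can do when strongly expressed, and if there are none, further media are the next thing to try. If only rich broth separates the strains, continue in it. If the salts medium shows the difference, keep the salts medium.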